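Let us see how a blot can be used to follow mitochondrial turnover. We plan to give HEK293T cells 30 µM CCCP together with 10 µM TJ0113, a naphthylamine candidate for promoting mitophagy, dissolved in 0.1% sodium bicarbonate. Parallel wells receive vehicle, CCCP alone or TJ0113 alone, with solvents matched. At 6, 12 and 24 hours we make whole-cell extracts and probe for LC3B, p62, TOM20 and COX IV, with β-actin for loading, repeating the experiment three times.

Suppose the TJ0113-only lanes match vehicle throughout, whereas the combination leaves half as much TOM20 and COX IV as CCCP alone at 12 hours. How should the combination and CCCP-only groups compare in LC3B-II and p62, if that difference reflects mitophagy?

Mitophagy wraps mitochondria in membranes bearing lipidated LC3B-II and delivers them to lysosomes, where adaptors such as p62 are also degraded. Losing both TOM20 and COX IV fits removal of whole organelles, since proteasomal stripping of the outer membrane could explain TOM20 loss but less readily the loss of an inner-membrane protein.

With solvents and timing matched, one remaining difference could be the amount of damage. If TJ0113 itself depolarised mitochondria, the combination might simply generate more cargo. To halve the markers, though, it would have to add considerable depolarisation to that from 30 µM CCCP, which should already largely collapse the membrane potential. An uncoupler that strong would also be expected to alter LC3B or the other markers on its own within 24 hours, yet those lanes match vehicle. Mild depolarisation is not excluded, but it is an unlikely explanation for this difference.

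CCCP can also impair lysosomal acidification and induce p62 transcription. Both groups receive the same dose, so these effects should largely be shared, although they may compress the p62 difference. Likewise, LC3B-II reflects a balance of formation and destruction, and much faster lysosomal turnover could conceal increased formation. That would require clearance to keep pace with induction, which is less likely under continued CCCP exposure.

The combination should therefore show more LC3B-II and less p62 than CCCP alone, relative to β-actin, alongside the lower TOM20 and COX IV. The LC3B-II increase should be clearest at 6 to 12 hours and p62 loss at 12 to 24 hours, with neither necessarily twofold. This pattern would support TJ0113 enhancing mitophagy in stressed cells without detectably inducing it in resting cells. Restoration of the mitochondrial markers by bafilomycin A1 would confirm that the extra loss is lysosomal.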